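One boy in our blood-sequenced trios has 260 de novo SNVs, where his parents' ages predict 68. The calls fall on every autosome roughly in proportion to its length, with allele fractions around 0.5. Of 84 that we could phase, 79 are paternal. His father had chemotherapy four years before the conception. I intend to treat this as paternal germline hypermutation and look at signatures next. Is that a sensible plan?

Large counts arise either from real new mutations or from inherited variants that go unseen in a parent, as when a blood clone has deleted the transmitted haplotype. Such a deletion confines the excess to one region. Yours covers every autosome in proportion to length, so that explanation does not apply, and you can go ahead.

Your 94% paternal share is significantly above the usual 77%, and the allele fractions support germline origin. Compare the mutation spectrum with known signatures, obtain the father's drug records and check him for biallelic DNA repair defects.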